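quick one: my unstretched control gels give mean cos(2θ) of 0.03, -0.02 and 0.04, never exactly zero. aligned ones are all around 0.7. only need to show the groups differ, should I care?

No, those controls look fine. Random orientations give zero only on average, so any finite sample lands slightly above or below it. Yours are small, fall on both sides of zero and are far from 0.7.

Plot one value per gel, keeping the negative sign, and report the difference with its confidence interval, using Welch's t-test if you need a p-value. Count independent gels as your n, since fibres or images from the same gel aren't separate replicates.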